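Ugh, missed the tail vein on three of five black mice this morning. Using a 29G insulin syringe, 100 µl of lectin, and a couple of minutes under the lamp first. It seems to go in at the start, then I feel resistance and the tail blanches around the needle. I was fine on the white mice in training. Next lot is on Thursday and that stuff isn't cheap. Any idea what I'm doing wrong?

Most likely the needle is going through the vein or slipping out as you push, since resistance and blanching mean fluid is entering the tissue. Pigment hides the vein, so it's easy to aim too deep, and two minutes of warming may not dilate it enough.

Warm the mouse in a box at about 37°C for five to ten minutes, watching for overheating, or dip the tail in 40°C water for a minute. Wipe with alcohol and shine an LED from the side or beneath to find a lateral vein. Bend the tail over your finger and enter bevel up, almost parallel, about a third of the way from the tip. Advance 2 to 3 mm, using a fresh needle for each mouse.

Brace your hand and have your finger already on the plunger, because changing grip often dislodges the tip. Test with about 10 µl, which should go in effortlessly. If it resists immediately, you missed, whereas resistance after an easy start means you moved. Either way, stop and retry nearer the body or on the other side, within your attempt limit.

Before Thursday, practise with saline on black mice with a trainer watching. If it's still unreliable, retro-orbital injection under isoflurane takes 100 µl well, provided your protocol covers it. Flag today's three misses, since underdosing will look like poor perfusion.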